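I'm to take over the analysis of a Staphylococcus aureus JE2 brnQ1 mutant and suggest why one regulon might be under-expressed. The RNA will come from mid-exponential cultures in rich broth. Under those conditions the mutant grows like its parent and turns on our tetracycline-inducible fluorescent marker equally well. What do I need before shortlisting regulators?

I would throw away a reasonable lead if I dismissed this as a mutant that cannot switch anything on. That problem arises inside human macrophages, even with normal ribosomal and stringent-response transcripts, and there I would induce an unrelated reporter in both strains early and at harvest. My RNA comes from broth, though, where the mutant already induces an unrelated gene at the stage we sample. I need no additional control. I'll run the usual differential expression analysis, search the affected promoters for shared motifs and rank the candidate regulators.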